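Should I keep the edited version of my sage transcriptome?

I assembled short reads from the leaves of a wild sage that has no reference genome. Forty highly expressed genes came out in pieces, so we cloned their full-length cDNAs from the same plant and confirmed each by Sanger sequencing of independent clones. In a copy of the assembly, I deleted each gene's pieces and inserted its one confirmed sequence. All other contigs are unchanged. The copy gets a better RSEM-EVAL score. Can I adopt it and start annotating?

Best answer: The usual practice is to keep whichever assembly scores best, and its flaw is that RSEM-EVAL can reward completeness bought with duplicate or misassembled contigs. Its size penalty does not reliably prevent this. That matters when candidates differ in how much redundancy and false joining they accept, as the outputs of different assemblers do. TransRate, which prefers lean, correct assemblies and forgives fragments, can then give almost the reverse order. You would run both and decide using separate measures of full-length recovery and redundancy.

Your edit, however, swapped each gene's fragments for one verified sequence and touched nothing else. It added neither extra copies nor false joins, so there is no trade-off for the score to conceal. Go ahead with the ordinary comparison:

1. Confirm that both files had the same minimum contig length, such as 200 bases.
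2. Confirm that both scoring runs used identical reads and settings, including the transcript length parameters. Scores calculated from different read sets are not comparable.
3. Read the scores in the right direction. They are log probabilities, so the less negative one is better.
4. Keep the better-scoring file, which is your edited copy. The improvement makes sense, because read pairs that used to straddle breaks can now align within one transcript.
5. Record the two values and the replaced contig names, archive the original, and begin annotation.

The result tells you that the edited file is the better of these two. Any faults in the untouched contigs are present in both, so look out for contigs matching unrelated proteins as you annotate, just as you normally would.

If you later try another assembler, the wider question returns. Experience with these scores differs between labs and they sometimes agree, so at that point rank your candidates under both and see for yourself.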